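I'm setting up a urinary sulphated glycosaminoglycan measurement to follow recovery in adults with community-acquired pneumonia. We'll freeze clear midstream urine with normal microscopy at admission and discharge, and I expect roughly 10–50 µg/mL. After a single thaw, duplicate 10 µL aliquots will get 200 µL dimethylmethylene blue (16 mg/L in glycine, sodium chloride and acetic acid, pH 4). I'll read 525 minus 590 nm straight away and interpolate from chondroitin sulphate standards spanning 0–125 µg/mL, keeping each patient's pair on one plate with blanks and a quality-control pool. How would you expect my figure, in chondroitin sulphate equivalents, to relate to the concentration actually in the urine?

Dimethylmethylene blue responds to closely spaced negative charges along a polymer, gaining absorbance near 525 nm and losing it near 590 nm. The expected samples deliver 0.1–0.5 µg of glycosaminoglycan, or roughly 0.4–2 nmol of charge, to about 8 nmol of dye. Dye is therefore in excess, although the highest standards may begin to curve.

DNA is also a polyanion and can bind the dye at pH 4, so it could inflate the result. However, it would take several µg/mL to matter against 10–50 µg/mL of glycosaminoglycan. Clear urine with normal microscopy usually contains well below 1 µg/mL and has few cells to release more on thawing. Urinary hyaluronan is similarly too scarce to add much.

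Salts and protein could instead weaken dye binding. The urine is diluted 21-fold into a buffered reagent that already contains salt, which greatly reduces differences in pH and ionic strength. The mild proteinuria of fever should have only a modest effect, although heavy proteinuria could lower an individual result. Spiking a few admission samples with chondroitin sulphate would show the size of any suppression.

Finally, urinary glycosaminoglycans are not identical to the standard. Heparan sulphate generally gives somewhat less colour per microgram, and very short fragments give little. Chondroitin sulphate is normally the main urinary species, however, so it is a suitable calibrant.

The figure should therefore approximate the actual concentration of sulphated glycosaminoglycan chains and rise and fall with it, perhaps reading somewhat low, with no appreciable inflation from DNA. The assay is suitable as planned. Because hydration often changes between admission and discharge, the results should be expressed relative to creatinine when used to follow recovery.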